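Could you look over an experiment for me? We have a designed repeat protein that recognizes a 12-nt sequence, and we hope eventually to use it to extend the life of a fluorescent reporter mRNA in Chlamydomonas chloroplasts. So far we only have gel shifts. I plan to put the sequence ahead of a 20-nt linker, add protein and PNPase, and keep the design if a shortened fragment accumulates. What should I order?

Order an RNA whose 3′ hydroxyl lies at most one nucleotide beyond the recognition sequence. Your linker could give PNPase a running start through the bound protein, hiding real protection. Bind, digest, and compare the remaining full-length signal with a protein-only sample. BSA and nonbinding-RNA controls should show degradation. This advice comes from one yeast protein, and findings elsewhere vary, so test your linker version in parallel. To locate the protein's edge later, try Dis3 on a tailed substrate. Reporter stability will still need testing in cells.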